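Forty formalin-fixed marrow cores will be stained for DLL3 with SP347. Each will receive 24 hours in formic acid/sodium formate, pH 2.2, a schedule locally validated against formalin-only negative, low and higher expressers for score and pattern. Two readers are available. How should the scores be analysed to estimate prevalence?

Model answer: A chemical treatment precedes detection, and such steps can create signal as well as destroy it, distorting prevalence either way. Formic/hydrochloric acid for 24–48 hours, for example, weakens true SP347 staining and can produce false membranous staining by an unknown mechanism, making membranous-only cases indeterminate.

These cores receive a different, milder decalcifier. Its validation covers their exposure time and includes negative material, which would expose false staining. Ordinary analysis therefore applies.

Both readers should note localisation and calculate H-scores as percent weak + 2 × percent moderate + 3 × percent strong cells. Reconcile disagreements, apply the prespecified threshold, and report the positive fraction of evaluable cores with a confidence interval, without any adjustment for decalcification.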